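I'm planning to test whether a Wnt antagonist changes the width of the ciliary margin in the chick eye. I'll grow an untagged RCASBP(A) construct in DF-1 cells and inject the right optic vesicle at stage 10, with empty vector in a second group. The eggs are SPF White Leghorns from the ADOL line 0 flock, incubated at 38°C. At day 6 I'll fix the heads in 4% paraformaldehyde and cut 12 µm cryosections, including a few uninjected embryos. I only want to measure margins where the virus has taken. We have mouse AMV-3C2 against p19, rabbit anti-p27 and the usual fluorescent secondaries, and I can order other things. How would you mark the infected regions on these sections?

Your construct has no tag, so the marker has to come from the virus itself. RCAS is replication competent, and infected cells make Gag proteins whether or not there is an insert. Both of your antibodies recognise parts of Gag, so either could mark the experimental and empty-vector groups in the same way.

Gag staining rests on the assumption that an uninfected chicken cell makes none. In many flocks that is unsafe, because endogenous retroviruses related to RCAS can produce cross-reacting protein, and SPF status alone does not exclude them. But your eggs are line 0, which was bred to lack those endogenous loci. The assumption holds here, and I see no reason to order a probe to get around it.

Will the virus take in these birds? Line 0 is susceptible to subgroup A, and injection at stage 10 leaves several days for spread through dividing eye tissue. Coverage may be patchy, but that is exactly what the stain will show. Paraformaldehyde fixation and cryosectioning are also compatible with ordinary Gag staining. Pigment can dim fluorescence in the outer epithelium, but should interfere little with the unpigmented inner layer.

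Gag does not prove that the antagonist is being made, since a replicating vector can lose its insert. With fresh stock and this short experiment, that is a modest risk, and your stated need is to locate infection. If the antagonist is secreted, it may also act beyond the stained cells, so a neighbouring negative patch is a poor control. Your empty-vector eyes provide the proper comparison.

Between the two antibodies, the monoclonal gives a consistent reagent and leaves the rabbit channel free for a marker of the margin.

I would therefore stain with AMV-3C2 and a fluorescent anti-mouse secondary, counterstain with DAPI, and measure only margins whose own epithelium is positive. Run your uninjected sections alongside to set the background threshold, because virus can reach the left eye of an injected embryo. Fix the amount of coverage needed for inclusion before measuring any widths, and apply it to both groups. I am very confident this will mark the infected regions with the reagents you already have.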